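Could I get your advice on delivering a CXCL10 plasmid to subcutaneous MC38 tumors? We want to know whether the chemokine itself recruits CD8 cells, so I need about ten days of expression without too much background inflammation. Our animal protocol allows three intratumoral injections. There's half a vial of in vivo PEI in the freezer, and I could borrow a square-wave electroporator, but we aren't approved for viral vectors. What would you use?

I'd borrow the electroporator, provided your protocol covers the pulses and anesthesia. It generally gives more reliable expression in accessible tumors than PEI, and three treatments should span ten days. It does cause some transient inflammation, so your key comparison is against an identically pulsed empty vector.

Even endotoxin-free kit preps can carry bacterial immunostimulants that endotoxin assays miss. As a cheap precaution, give both plasmids three rounds of Triton X-114 phase extraction, then precipitate with isopropanol and wash with 70% ethanol. How much this lowers your background is uncertain, but you can check by adding unextracted vector to the pilot below.

Start when tumors reach about 50 to 100 mm³ and treat on days 0, 3 and 7, since expression usually peaks within two days and then fades. Slowly inject 50 µg of endotoxin-free plasmid in 25 to 50 µl of saline, then pulse promptly using plate electrodes and conductive gel. A common starting point is eight 5 ms pulses at 600 V/cm and 1 Hz. Set the voltage for each tumor's electrode gap, so 5 mm needs 300 V.

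Pilot a single dose first, with about three mice per plasmid per time point, measuring CXCL10 in tumor lysates at days 2 and 4. Plasmid DNA triggers interferon, which induces endogenous CXCL10, so you need levels clearly above empty vector. If background is high despite extraction or you see necrosis, reduce the DNA or field strength. A CpG-depleted backbone with an EF1α promoter can also reduce inflammation and prolong expression.

For the main study, include a saline group and count CD8 cells per milligram of tumor around day 10. Adding a CXCR3-blocking antibody arm, if approved, would test whether the increase depends on the chemokine's receptor.

PEI is the fallback if electroporation isn't covered. Use about 10 µg of DNA at an N/P ratio of 6 to 8 in 5% glucose, and check that your half vial will cover the controls too, since PEI complexes can be stimulatory even with clean empty vector. If neither rises above background, MC38 cells stably transfected with inducible CXCL10 avoid delivery inflammation altogether.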